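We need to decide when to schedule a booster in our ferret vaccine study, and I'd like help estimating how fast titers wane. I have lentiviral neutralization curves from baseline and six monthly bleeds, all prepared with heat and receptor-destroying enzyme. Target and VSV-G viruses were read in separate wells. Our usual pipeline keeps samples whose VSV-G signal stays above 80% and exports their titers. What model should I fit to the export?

Find out what the export omitted before fitting it. Properly treated ferret sera can still neutralize VSV-G nonspecifically, so your filter may remove valid bleeds and distort the decay estimate.

Recover all raw curves and plot each virus as a percentage of its own no-serum signal, subtracting background from both. If VSV-G is flat throughout, keep it and proceed.

Otherwise, test several baseline and immune sera, including rejected ones, against VSV-G and RdPro, a modified RD114 envelope and the better starting control for ferrets. Use unchanged assay conditions and every dilution. Little is known about how often this inhibition occurs, and RdPro also needs verifying. Require it to stay near 100% without a trend, derive the tolerance from no-serum replicates, and then rescreen the excluded bleeds.

Restore titers where RdPro is flat and the animal's baseline serum spares the target. Investigate toxicity or general inhibition if both controls drop, and leftover inhibitors or previous exposure if baseline serum blocks the target.

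Then fit post-peak log titer against time, with a random effect for animal, and estimate when it reaches your boosting threshold.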